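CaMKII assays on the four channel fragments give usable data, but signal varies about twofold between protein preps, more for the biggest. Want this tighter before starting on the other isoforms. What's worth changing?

I'd first change how you measure the substrate. Variation that is worst for the biggest fragment most likely reflects differing amounts of intact protein, and Bradford or A280 counts truncations and contaminants too. Run all the preps on one Coomassie gel with a BSA curve, add equal moles of full-length protein, and divide each band's phosphorylation signal by its own stain. If you still have the old stained gels, you can try that normalization today.

If there is a lot of breakdown, induce overnight at 16 to 18 °C with 0.1 to 0.2 mM IPTG, assuming these are bacterial preps, and purify cold in one day with protease inhibitors. For the largest fragment, a different tag at each end lets you select full-length protein. Settle that before cloning the other isoforms.

Aggregation is the next suspect, since it hides sites in protein that looks fine on an SDS gel. Spin at 100,000 g for 20 minutes and quantify the supernatant. If you lose much, add size exclusion or trim hydrophobic ends. Dialyze everything into the same buffer, because carried-over salt or chelator changes CaMKII activity, and freeze single-use aliquots.

To separate prep variation from day-to-day variation, assay two or three preps side by side in triplicate with one master mix. If they now agree, look at kinase handling. Use one aliquoted lot, dilute it fresh with 0.1 mg/mL BSA, and keep activation saturating, with about 1 to 2 µM calmodulin and 0.5 mM calcium above any chelator. Start reactions with kinase, since CaMKII can lose activity during warm preincubation, and choose a time within the linear range, often 1 to 5 minutes.

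For the isoform comparison, include syntide-2 and one reference fragment prep in every run, and use three independent preps per construct. If the biggest fragment still wanders, split it into two overlapping pieces.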